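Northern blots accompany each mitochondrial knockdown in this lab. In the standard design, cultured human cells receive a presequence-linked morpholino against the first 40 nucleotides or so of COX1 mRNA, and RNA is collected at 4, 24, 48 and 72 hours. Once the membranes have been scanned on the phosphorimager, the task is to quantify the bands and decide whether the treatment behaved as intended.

1. Keep lanes with a faint COX1 band. The morpholino has no cutting activity, yet it can deplete this message early and substantially in living cells. Silenced isolated mitochondria retain the message, so they are a misleading benchmark.
2. Divide COX1 intensity by that of a nuclear-encoded reference, then by the same ratio in control cells. Repeat with several untargeted mitochondrial messages, because selective depletion shows up both ways.
3. Judge specificity by 48 hours, since other mitochondrial messages dip slightly by 72. Check mitochondrial DNA to exclude template loss.
4. Run a lane for a morpholino bound roughly 200 nucleotides in. Binding there should leave translation and band intensity intact.
5. Pulse-label mitochondrial proteins under emetine for every target. Transcripts differ, and a silenced one may keep a strong band.
6. Test thiamphenicol alone and with the blocker, measuring synthesis and RNA, to probe whether impaired translation is responsible in your cells. Laboratories see COX1 mRNA go down, up or nowhere with ribosome inhibitors, and nobody knows why. An unchanged drug lane therefore does not invalidate the morpholino result.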